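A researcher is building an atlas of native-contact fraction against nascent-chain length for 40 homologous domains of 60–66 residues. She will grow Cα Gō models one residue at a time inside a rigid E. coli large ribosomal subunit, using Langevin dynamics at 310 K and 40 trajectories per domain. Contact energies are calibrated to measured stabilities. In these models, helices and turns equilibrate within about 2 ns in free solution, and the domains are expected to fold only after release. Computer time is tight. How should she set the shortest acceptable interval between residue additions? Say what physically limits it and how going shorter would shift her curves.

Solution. The interval must exceed the slowest relaxation that affects contacts at a given length, so the task is to identify that process. Domain folding would be costly to accommodate, but it is expected only after release. With roughly 30 to 40 residues buried in the tunnel, a 66-residue domain never fully emerges, which supports that expectation. Matching real translation, at tens of milliseconds per residue, is likewise unnecessary once each length equilibrates.

Local structure suggests an interval of a few times 2 ns. However, that figure comes from free solution, and adding a residue also pushes on the chain already present. Each bead inserts about 0.38 nm of contour at the closed end of a tunnel roughly 10 nm long. Rigid walls cannot yield, so the slack must travel through the constriction and out. This collective motion slows with friction and roughly with the square of chain length, and snagging slows it further. Axial relaxation is therefore the likely limit, and the helix time does not determine it.

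If beads arrive faster than slack escapes, the chain bunches in the upper tunnel and emerges late. Because a Gō potential rewards only native contacts, crowding will tend to register as native helices and hairpins. The curves should then rise too early and read too high at short and intermediate lengths, while contacts needing the vestibule's space may appear late. Forty trajectories would reproduce this bias rather than average it away.

She should pause growth at about 20, 40 and 60 residues for two or three contrasting domains, using production friction, and measure how quickly the N-terminal position and contact fraction settle after an addition. The interval should be about three times the slowest relaxation time, leaving roughly five percent of each disturbance. As a precaution, one domain rerun at a severalfold longer interval should give the same curve. I am fairly confident of the limiting process, though less sure how large the distortion would be.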